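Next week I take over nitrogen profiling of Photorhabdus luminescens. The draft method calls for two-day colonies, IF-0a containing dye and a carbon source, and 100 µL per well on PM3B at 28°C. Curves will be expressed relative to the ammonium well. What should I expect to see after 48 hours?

This method borrows both its background and its reference from better-studied bacteria. Defaults like these carry assumptions about what cells tolerate and consume. When those are wrong, signals sink everywhere, and the yardstick may sink with them.

So I expect pale plates, false negatives and meaningless ratios. I couldn't deduce that from the recipe, but IF-0a is reported to inhibit Photorhabdus growth and respiration, and tested strains didn't use inorganic nitrogen. Neither the size nor the cause of the inhibition is known to me.

I'll rewrite the method around ammonium-free M9 salts at pH 6.8, with 1× Dye Mix A and 20 mM D-mannose. Carbon plates would take 0.05% Casamino Acids instead, but these must have none. I'll try glutamine or glutamate as the positive control, and count a source only when its replicate curves consistently exceed the no-nitrogen well.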